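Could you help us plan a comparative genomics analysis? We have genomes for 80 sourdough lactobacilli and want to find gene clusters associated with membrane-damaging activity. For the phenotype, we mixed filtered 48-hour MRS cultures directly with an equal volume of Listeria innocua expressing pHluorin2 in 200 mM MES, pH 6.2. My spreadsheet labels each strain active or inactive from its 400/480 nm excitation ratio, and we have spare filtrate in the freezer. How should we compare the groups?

Secure the labels first, because both groups may contain misplaced strains. Two-day MRS cultures are usually acidic and full of lactate. Added directly, they can fade pHluorin2 and eliminate its excitation peaks despite your buffer, so even an ordinary ratio does not demonstrate intact cells.

1. Thaw the filtrates and bring them to pH 6.2 with NaOH. Leave a few portions untreated for side-by-side excitation scans, since this artifact has been documented only narrowly.
2. Reassay all strains for 30 minutes, including sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer controls.
3. Collect 520 nm emission at 400, 440 and 480 nm excitation. A well counts only if F440 is under the mean of F400 and F480. Code failures as missing until you have checked their pH and repeated them.
4. With R = F400/F480, compute percent intact as 100 × (R − Rnisin)/(Rmedium − Rnisin). Confirm strains at or below 50% using fresh, adjusted supernatant.
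5. Then test cluster presence against phenotype, accounting for relatedness. Inactive strains may still carry clusters that are silent in MRS or target other species.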